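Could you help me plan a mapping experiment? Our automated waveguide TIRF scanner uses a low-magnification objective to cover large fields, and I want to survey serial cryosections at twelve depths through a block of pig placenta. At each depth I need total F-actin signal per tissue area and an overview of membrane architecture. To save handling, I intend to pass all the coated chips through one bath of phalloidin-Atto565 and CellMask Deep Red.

The main change is to drop the shared bath. Together, these stains leave intense spots of actin label on waveguides, which would be added to your totals even if your objective could not resolve them. Phalloidin by itself does not leave them, and buying the Atto647N version would not prevent them.

At each depth, collect two consecutive sections on different chips, and keep the two series in different dishes throughout. Wash out the sucrose-methylcellulose thoroughly. Stain one series with phalloidin at about 1:100 and the other with CellMask at 1:2,000, each for 15 minutes in room-temperature PBS, followed by two 5-minute washes. Counterstain nuclei in both so you can align the maps regionally.

Program a pause before each membrane acquisition, with light running through the waveguide until off-tissue fluorescence plateaus. This bleaches dye bound to the chip, and the remaining tissue signal generally holds for over five minutes.

The mechanism and size of the actin bias are not established, and blocking is an unproven fix. Inspect bare waveguide on your first actin chip at higher magnification before staining the rest.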